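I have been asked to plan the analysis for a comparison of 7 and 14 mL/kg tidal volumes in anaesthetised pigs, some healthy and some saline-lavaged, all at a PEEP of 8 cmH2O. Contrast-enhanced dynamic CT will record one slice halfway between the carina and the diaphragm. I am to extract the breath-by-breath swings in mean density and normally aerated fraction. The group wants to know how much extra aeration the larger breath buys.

The answer will be a difference between two swings, so I first need to know what each swing measures. The scanner follows a plane, and lung passes through it. In pigs imaged this way, density rises cranially at this level by roughly 3 HU per millimetre, and normally aerated fraction declines in the same direction. Inspiration probably brings denser lung into view and masks some of the change. The larger breath might move tissue further, so I cannot count on the bias cancelling between settings.

Not every lab gets the same result, so I need our own profile even though our setup fits.

1. I will request three contiguous 5 mm slices, centred on ours and captured together during ventilation, in a few pigs at both tidal volumes.
2. I will keep our normal contrast protocol and segmentation.
3. I will compare the three mean densities within each breath phase, treating healthy and lavaged animals separately.
4. I will track an airway branch to confirm the direction of movement at each volume.

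Where density rises cranially and the branch moves caudally, I can call the density fall a probable underestimate of the tissue's own. Otherwise I cannot. A level profile would imply little motion bias, and a reversed one could inflate the fall. Even two conservative swings do not guarantee a conservative difference.

Subtracting gradient times displacement is tempting, but nobody has shown that it recovers the tissue's change. Nor will I add the roughly 40 HU by which the slice's fall trails the fall between whole-lung breath holds, because a few millimetres of motion explains only about 5–15 HU. My check concerns motion and will not establish agreement with the whole lung.

I will report uncorrected swings at both volumes, show the neighbouring-slice profiles beside them, and describe their difference as extra aeration within that fixed plane.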